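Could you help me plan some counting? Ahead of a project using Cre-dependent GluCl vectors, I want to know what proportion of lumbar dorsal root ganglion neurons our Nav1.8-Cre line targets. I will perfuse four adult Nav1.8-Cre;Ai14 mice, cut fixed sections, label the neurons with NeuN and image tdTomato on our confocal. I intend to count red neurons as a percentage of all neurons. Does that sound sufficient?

Yes, count the fluorescence directly. Trouble arises when the thing being counted is the tag on GluCl delivered by two short-CAG AAV9 vectors. That tag stains weakly in fixed mouse ganglia, and can require a switch to RNAscope if positive cells don't stand apart from uninjected tissue. Your signal comes from Ai14, whose abundant tdTomato fills the cell body and is readily visible after fixation.

Sample sections across each ganglion, spaced so that you don't meet the same cell twice. Choose imaging settings that avoid saturation and hold them constant. Outline NeuN-positive neurons with a visible nucleus before looking at the red channel, so that brightness doesn't influence which cells you include. Then score tdTomato with one threshold, and calculate 100 × double-positive neurons divided by all NeuN-positive neurons. Work out a percentage for each mouse and summarise across the four animals.

Describe the result as the proportion of neurons that have undergone Cre recombination. Go ahead with the confocal count as you planned it.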